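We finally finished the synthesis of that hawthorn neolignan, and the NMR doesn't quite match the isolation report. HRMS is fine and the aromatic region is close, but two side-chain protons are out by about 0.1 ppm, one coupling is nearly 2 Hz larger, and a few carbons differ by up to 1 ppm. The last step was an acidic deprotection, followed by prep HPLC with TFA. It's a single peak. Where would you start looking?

I'd first suspect that you have the other diastereomer. Side-chain differences with a 2 Hz change in coupling fit an erythro/threo mismatch, assuming an 8-O-4′ or similar skeleton. Acid can epimerize the benzylic center, an earlier step may have gone the other way, or the isolation paper may be misassigned. One HPLC peak excludes none of these.

Before revisiting the chemistry, eliminate sample conditions, since solvent, water and residual TFA can alter hydrogen bonding and hence couplings. Check for TFA by fluorine NMR, remove it on a C18 cartridge with a water wash and acetonitrile elution, and rerun in exactly the reported solvent at similar concentration. A uniform carbon offset is referencing, whereas differences clustered around C-7 to C-9 suggest stereochemistry.

If the mismatch persists, compare with published data for both diastereomers, then examine the crude product from a brief, cold deprotection. A second isomer growing with time implicates that step, so use milder conditions or another protecting group. If the change appears only after HPLC, omit the TFA, which can do damage as fractions concentrate.

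If neither changes it, verify your precursor's configuration independently and make the epimer, usually by oxidizing and reducing the benzylic alcohol while the other groups are protected. Should that match, you may have a structural revision. Ask the authors for their FIDs or a sample for a mixed NMR.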